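Can a silenced synapse still look ready to fire? Neurons release transmitter using three fusion proteins, and fluorescent tags can report when two of them associate. Cut the third and release stops, yet the terminals still give a signal, probably because the tagged pair still binds. As with many assays, the readout demands less of the system than the function does.

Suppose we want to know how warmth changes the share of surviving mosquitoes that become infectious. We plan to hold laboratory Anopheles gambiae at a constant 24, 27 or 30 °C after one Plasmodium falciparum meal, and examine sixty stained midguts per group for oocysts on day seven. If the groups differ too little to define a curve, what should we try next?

More midguts would only sharpen the measurement of an intermediate stage. Whenever success needs further steps, a treatment can wreck those steps and leave the marker standing. Here the oocyst, a parasite cyst on the gut, corresponds to the associated proteins, while release corresponds to its offspring, the sporozoites, reaching the salivary glands. A flat curve could therefore make the hottest group look far more infectious than it is.

In this pairing, heat goes on doing damage after oocysts form. Nearly every carrier develops gland sporozoites at moderate temperatures, but conversion collapses above 28 °C, to roughly one in seven at 30 °C, although that figure rests on thin evidence. So add gland dissections, taking 10–60 mosquitoes daily from each group until prevalence levels off. Divide that plateau by oocyst prevalence, and give the resulting probability its own temperature curve, separate from those for establishment and development speed.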